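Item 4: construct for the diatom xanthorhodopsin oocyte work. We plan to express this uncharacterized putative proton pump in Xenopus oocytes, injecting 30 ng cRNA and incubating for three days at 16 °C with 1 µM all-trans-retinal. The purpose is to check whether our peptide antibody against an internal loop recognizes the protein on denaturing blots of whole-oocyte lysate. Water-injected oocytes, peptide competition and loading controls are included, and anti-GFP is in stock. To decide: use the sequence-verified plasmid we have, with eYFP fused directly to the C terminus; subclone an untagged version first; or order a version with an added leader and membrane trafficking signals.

Once injected, the cRNA is translated at the oocyte's endoplasmic reticulum, and the diatom protein has three days to fold, bind retinal and move onward. It may do these things badly in a frog cell, with much of it staying in internal membranes. Would that matter here?

It would for recording pump currents, but this oocyte is going to be homogenized whole. Molecules from the reticulum and the surface end up in the same tube, and detergent unfolds them regardless of whether they ever pumped a proton. A leader and trafficking signals would mainly improve a delivery step that the blot does not measure.

Could eYFP hide the epitope? It sits at the C terminus, whereas the antibody targets an internal loop, and denaturation should remove any steric shielding. The tag is actually useful, since it moves the band from roughly 30 kDa to around 55 to 60 kDa and gives an independent way to find it.

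Poor expression or rapid degradation remains a risk for an uncharacterized protein. With an untagged version, a blank lane could mean either no protein or a failed antibody. With the fusion, the anti-GFP already in stock separates those readings. A band of the fusion's size seen by both antibodies, absent from water-injected oocytes and lost from the peptide-antibody blot on competition, would be convincing. Some cleavage of eYFP would add smaller bands without undoing that match.

The protein's last hazard comes in the minutes before loading. A hydrophobic seven-helix protein can aggregate when boiled and then barely enter the gel. That would affect all three constructs, so it favours none of them, and it is avoided at no cost by warming the samples in SDS buffer at about 37 °C instead.

Use the sequence-verified eYFP plasmid already in hand, with unboiled samples. Neither subcloning nor a new synthesis would give a better answer to this question.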